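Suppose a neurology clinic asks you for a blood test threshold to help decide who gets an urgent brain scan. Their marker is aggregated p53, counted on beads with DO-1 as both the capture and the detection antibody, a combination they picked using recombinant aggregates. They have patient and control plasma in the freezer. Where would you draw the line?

You can't draw it yet, because no threshold rescues overlapping groups. Expect their controls to read high, probably because normal p53 dimers and tetramers also bind DO-1 twice. So keep the beads and try PAb240, which detects unfolded p53. Run both detectors on at least ten cases and ten identically collected controls. Take the one that separates them with controls near blank. Yes, DO-1 looks brighter on recombinant aggregates, but that tells you nothing about healthy blood. Now set your threshold, and validate it independently before it decides anyone's scan.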